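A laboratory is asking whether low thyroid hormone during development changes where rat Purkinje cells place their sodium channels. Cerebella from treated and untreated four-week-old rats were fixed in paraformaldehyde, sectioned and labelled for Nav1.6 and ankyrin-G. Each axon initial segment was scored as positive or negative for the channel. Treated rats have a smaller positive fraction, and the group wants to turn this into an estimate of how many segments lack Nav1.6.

First restain, using glyoxal-fixed tissue and a strong Nav1.6 antibody piloted on controls. The reason follows from how a positive score arises. A segment must contain the channel, and the stain must reveal it. Ignoring false positives:

observed fraction = true fraction × detection probability.

Paraformaldehyde probably masks epitopes, and weak antibodies give little signal, so both can lower detection. Dividing one group by the other gives:

observed ratio = true ratio × detection ratio.

Detection can differ between groups despite identical processing, so the last term need not equal one and could explain the whole deficit. Even reduced levels cannot be inferred yet.

The remedy is to push detection towards one. Perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. The denominator needs a clear landmark, and ankyrin-G crowds the granule layer, so use the Kv1.2-positive pinceau surrounding each segment. Per rat, calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments.

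Support comes from mice, and glyoxal's separate contribution is unknown. Check that both rat groups have pinceaux and that controls approach 100%.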